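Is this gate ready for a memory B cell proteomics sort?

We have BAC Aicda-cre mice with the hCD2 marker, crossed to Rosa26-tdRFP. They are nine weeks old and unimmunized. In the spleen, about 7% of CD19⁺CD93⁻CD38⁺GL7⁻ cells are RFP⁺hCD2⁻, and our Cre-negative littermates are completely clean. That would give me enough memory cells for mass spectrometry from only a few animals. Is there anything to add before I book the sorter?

Yes, because most of those cells may be naive. Developing B cells can make enough Cre to switch on RFP without staining for hCD2, and they stay red after maturing and losing CD93. Cre-negative littermates cannot show this.

First measure the RFP⁺ fraction of transitional T2 cells (b) and of mature non-germinal-center cells (f) in each mouse. Assuming stable labeling and equal survival, b/f roughly gives the share explained by development. If your T2 cells are also near 7%, RFP barely selects for memory. Labs report mixed results, so check your own colony.

Then treat your gate as a parent, removing CD3⁺, CD138⁺ and CD43⁺ cells too, and demand separate evidence of memory. Sort IgM⁻IgD⁻ cells, ideally confirmed as IgG⁺ or IgA⁺. For unswitched memory, exclude marginal zone cells and separately collect IgM⁺ cells bearing CD73, CD80 or PD-L2, reporting that marker-negative memory is lost. Your yield will drop sharply, so pool spleens and keep the gate narrow. Confirm enrichment by comparing the fraction of mutated JH4 intron sequences with those of unlabeled naive and germinal center cells.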